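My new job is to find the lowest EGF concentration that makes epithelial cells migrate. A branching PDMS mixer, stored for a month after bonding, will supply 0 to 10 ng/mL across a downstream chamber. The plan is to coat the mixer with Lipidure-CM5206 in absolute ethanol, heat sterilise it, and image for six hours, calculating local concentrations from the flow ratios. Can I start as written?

Those calculations rely on a protective layer that is merely dried onto an elastomer. When the carrier doesn't swell the material, the chains probably stay on top, poorly anchored, so completing the coating step needn't leave a protected surface.

Here the carrier is ethanol, which hardly swells PDMS, and the mixer offers plenty of wall to very little EGF. Any loss would put the real concentrations below my calculated ones, and I would set the migration threshold too high.

I need to change the solvent. Lipidure from pure ethanol can leave PDMS about as sticky to protein as no treatment. At 0.5 wt% in one volume of ethanol to nine of chloroform, it gives blocking that survives heat sterilisation, probably because the swollen surface closes around the chains as it dries.

I'll fill and empty only the mixer, in the fume hood, after settling the contact time on a spare. Then I'll dry it to constant mass, since leftover chloroform harms cells. The evidence is limited to albumin, so I'll assay EGF leaving the mixer before trusting my concentration axis.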